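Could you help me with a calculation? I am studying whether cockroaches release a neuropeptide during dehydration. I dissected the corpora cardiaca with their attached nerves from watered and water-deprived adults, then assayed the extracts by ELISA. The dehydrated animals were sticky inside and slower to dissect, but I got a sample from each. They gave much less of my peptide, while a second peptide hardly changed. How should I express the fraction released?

An extract contains only the tissue that reached the tube, so a peptide concentrated in a small region can vanish with one tear. In crab pericardial organs, such losses can mimic about 95% depletion of ecdysis-triggering hormone while barely affecting evenly distributed peptides. Your sticky preparations could be losing nerves, so check where your peptide lies.

Double-label whole mounts for both peptides. The second controls for recovery only if it shares the target's location. If the target is evenly spread, the concern is much smaller.

Otherwise, collect new organs and score the target-rich regions before extraction. Exclude on anatomy alone and report exclusions by treatment. Trim those regions from some watered animals' organs. If that reproduces the drop, your original samples cannot demonstrate depletion.

Calculate 1 − (dehydrated content / watered content) from intact organs only, and look for a rise in hemolymph peptide as direct evidence of release. If you cannot verify completeness, report the amounts recovered, say that tissue loss could explain the difference, and give no percentage.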